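Trim a long predicted secretion signal from a fungal protein, and a plant that recognised the protein may stop responding. You meant only to prevent secretion, but you possibly also removed residues needed for stability or recognition. Whenever preparing a test damages something that the test relies on, a weak response will mislead you.

Now take a problem from immunology.

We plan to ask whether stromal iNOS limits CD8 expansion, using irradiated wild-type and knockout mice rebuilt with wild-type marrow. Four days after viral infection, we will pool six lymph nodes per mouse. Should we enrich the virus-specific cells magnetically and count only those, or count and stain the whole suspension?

Ask what else our preparation might have taken away. Building the knockout chimera is our trimming step, and the specific count is our plant response. That count relies on nodes trapping circulating lymphocytes before any of them divide. You couldn't deduce this, and the evidence is slim, but irradiated iNOS knockouts can lose trapping while intact knockouts keep it. Count only specific cells, and a brake on expansion could look like an accelerator.

So take the whole suspension. The botanist can try a shorter cut, but we must measure the endangered function directly. Include uninfected mice for each chimera type, and run unirradiated mice of both genotypes the same way. Calculate infected over uninfected cellularity, first for all cells and then for bystander lymphocytes. Only if both chimeras swell comparably should you interpret their specific counts as expansion.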